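Dear student,

A disease severity scale is supposed to sum up how sick a plant is. But when a resistance gene largely prevents yellowing and leaves curling untouched, the rating barely improves, even with much less virus present. The protection becomes clear once each symptom is rated separately.

Similarly, some receptors press both the accelerator and the brake on production of the messenger cAMP. Measure only its net level and you may see nothing happening. Each method conceals a strong response by folding it in with a different one.

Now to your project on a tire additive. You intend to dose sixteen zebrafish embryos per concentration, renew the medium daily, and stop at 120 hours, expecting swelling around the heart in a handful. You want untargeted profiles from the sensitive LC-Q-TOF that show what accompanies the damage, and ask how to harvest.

Think of each dose group as a plant with several symptoms. The swollen larvae may change sharply, like the yellowing, while the others persist near baseline or even apply a brake. Harvest them together and the additive could look nearly harmless.

You needn't block a pathway to separate these contributions, because separate tubes will do. One larva extracted in 500 µL of 80% isopropanol can equal ten in quality-filtered features. Since other groups have had mixed success, confirm this with one, two and ten per tube. If it holds, score and extract 8–12 survivors individually per condition, including both kinds, and let spare controls supply your only pool, the quality-control reference.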